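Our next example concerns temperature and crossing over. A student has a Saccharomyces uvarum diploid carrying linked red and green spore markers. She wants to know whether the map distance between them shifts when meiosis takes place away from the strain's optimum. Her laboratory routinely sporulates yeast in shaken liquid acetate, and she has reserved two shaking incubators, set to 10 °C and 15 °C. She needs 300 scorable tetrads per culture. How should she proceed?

You may remember that shaken cultures can mislead us in temperature experiments. That happens near the top of a strain's range, around 30 °C for this species, where sporulation can collapse in liquid while continuing on agar. Now look at her incubators. Both are far below that point. At 15 °C she can expect the two methods to perform similarly, and at 10 °C liquid may well do better. She should use her flasks.

She starts at least three independent colonies in YPD at 25 °C and takes them through the laboratory's normal pregrowth. She washes the cells, resuspends them in the usual acetate medium and divides each culture between the two shakers. Cell density, volume and shaking speed should match, with plenty of air space in each flask. Meiosis is slow in the cold, so she samples at around ten days and again later to see whether the yield is still rising.

Next she counts at least 200 cells twice per flask. Sporulation efficiency is the number of asci divided by asci plus unsporulated cells. She lists four-spored asci separately, since incomplete ones can become more common away from the optimum. Her target divided by the tetrad fraction gives the workload. If a quarter of all cells were tetrads, she would need to image about 1,200 cells.

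She leaves the asci undigested for imaging and checks that each colour segregates 2:2, because a spore that has lost fluorescence can pass for a recombinant. Then she classifies the tetrads as parental ditype, tetratype (T) or nonparental ditype (NPD). The distance in centimorgans is 100 × (T/2 + 3 × NPD) divided by the number of tetrads scored.

Finally, she dissects about 24 tetrads per temperature to check the viability of spores from complete asci, and compares map distances across her replicates. The routine protocol serves her question well.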